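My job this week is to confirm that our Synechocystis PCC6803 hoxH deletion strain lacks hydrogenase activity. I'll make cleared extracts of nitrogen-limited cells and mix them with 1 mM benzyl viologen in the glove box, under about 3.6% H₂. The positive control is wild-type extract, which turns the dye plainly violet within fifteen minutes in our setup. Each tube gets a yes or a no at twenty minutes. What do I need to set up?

I should think about how long this reaction lasts. In untreated extract under this gas mix, net dye reduction gives out at around thirty minutes, even when no air gets in. If I needed maximal rates or a long trace, I would desalt into anoxic buffer and supply 2.5 mM reduced glutathione.

But I am only scoring presence or absence at twenty minutes, and the wild type is visibly positive before then. Whatever happens to the reaction later can't change that score, and a faster positive control would give me the same answer.

Ordinary care will do, then. I'll prepare both strains side by side, load equal protein, and include a tube without extract and sealed tubes without hydrogen. Everything stays anoxic, since a few seconds of air removes roughly nine tenths of the initial rate and could make an active sample look negative.

I'll use the cleared extracts as they are. If the wild type turns violet while the mutant looks like the blanks, I'll record the mutant as having no detectable activity.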